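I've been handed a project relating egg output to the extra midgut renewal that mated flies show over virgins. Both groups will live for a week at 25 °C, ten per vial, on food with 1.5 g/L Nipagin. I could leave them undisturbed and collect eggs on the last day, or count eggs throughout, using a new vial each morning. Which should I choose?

The first option saves work, but it gives each group most of a week to shape its own environment. The longer that goes on, the more a supposed baseline can reflect its accommodation.

Larvae would soon be breaking up the mated flies' food, probably curbing microbes, while growth on the virgins' food went unchecked. Since microbial stress accelerates renewal, I'd be subtracting an inflated value, and might decide that heavy laying comes with no extra turnover.

I'll take the daily option, and move the virgins just as often. Their vials can grow slime even with this much preservative, enough to disguise what mating does, so I'll also examine every surface as I count eggs, starting with a pilot. If film shows up, I'll try doubling Nipagin to 3 g/L for both groups, with solvent matched, and make sure the food stays clean and survival and laying hold up before the real run.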